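A complementation test is meant to show that a gene works by putting it back into a mutant. But seedlings that leak phosphate for lack of a Golgi transporter still leak when you massively overexpress it, probably because stray copies export phosphate at the cell surface.

Now take the ion channels formed by TRPM6 and TRPM7. Overexpressed, they reportedly ignore magnesium-ATP, whereas native channels in mouse placental stem cells are inhibited by it. Nobody knows why. These cases share a pattern, in which conditions that ought to differ look alike at high expression.

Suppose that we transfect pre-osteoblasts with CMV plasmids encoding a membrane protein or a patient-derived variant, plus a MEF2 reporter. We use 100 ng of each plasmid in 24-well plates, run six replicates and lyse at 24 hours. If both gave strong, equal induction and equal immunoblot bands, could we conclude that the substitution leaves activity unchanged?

Again we would be inferring sameness from an oversupplied protein. Our two variants stand where the two seedlings stood, or the channels with and without inhibitor. The explanation here is probably different, namely a saturated response, but it can conceal a roughly threefold advantage. We might clear a hyperactive variant.

So you can't conclude equality until you have looked below the plateau. Repeat with lysis at about 9 hours, or titrate the effector in doublings from 6 ng, keeping reporter and total DNA constant. Blot under those conditions too. With equal protein, a gap that appears early or at low doses and then closes supports greater potency.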